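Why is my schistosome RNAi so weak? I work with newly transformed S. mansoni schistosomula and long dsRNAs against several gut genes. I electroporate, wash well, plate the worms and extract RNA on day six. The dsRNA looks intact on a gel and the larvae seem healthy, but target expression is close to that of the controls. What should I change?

Most people would redesign the dsRNA or raise the voltage, but look at your wash first. At this stage, silencing comes largely from dsRNA that stays in the medium, probably entering by mouth. Remove it and gut knockdown of 15% or less is normal.

Instead, culture unpulsed worms with 30 µg/ml dsRNA until day six, using Basch Medium 169 plus 5% serum. Gut targets typically drop by over 75%. Not every group finds the same, so verify this beside your current procedure, including irrelevant dsRNA for both.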